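Any step that collects or cleans a sample keeps things according to how they behave, and your target may behave badly. Collect marine microbes on a 0.2 µm filter, and many of the smallest slip through. The survey then understates those types, although they were in the water all along.

Or rinse seedling roots before counting their bacteria. Bacillus strains that clump build thick films, much of which shears away, so an excellent colonizer gets a mediocre score. In both cases, handling has been mistaken for biology.

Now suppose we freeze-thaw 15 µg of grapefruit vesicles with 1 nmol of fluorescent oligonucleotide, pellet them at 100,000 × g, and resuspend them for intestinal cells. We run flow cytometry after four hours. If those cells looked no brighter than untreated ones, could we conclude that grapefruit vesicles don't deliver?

We could not. The cells receive only what one collection step retains, and whatever escapes is scored as absent. Our pellet corresponds to the filter or the rinsed root, so poor recovery would make a working carrier look useless.

With this little mammalian vesicle material, one ultracentrifugation can remove almost all the associated oligo signal, probably because few vesicles are recovered. For grapefruit that is a suspicion. Test it by capturing samples on latex beads before and after spinning, and comparing fluorescence.

Unlike seawater, our sample needn't be separated at all, provided free oligo enters cells poorly. Until recovery is verified, add the whole loading mixture to cells in a final 250 µL. Give control wells the same 4 µM oligo without vesicles, and judge delivery by the difference.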